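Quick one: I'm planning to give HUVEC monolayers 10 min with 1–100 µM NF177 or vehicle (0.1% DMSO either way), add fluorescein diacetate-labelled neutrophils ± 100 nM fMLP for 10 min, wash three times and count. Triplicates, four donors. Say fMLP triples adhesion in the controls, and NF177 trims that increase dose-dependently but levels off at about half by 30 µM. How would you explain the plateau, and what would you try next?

I picture a neutrophil arriving in the well. With no washout described, it meets NF177 and fMLP together. Its integrins activate within a minute or so, while it is still settling and taking up drug. The endothelium has had a head start, but either cell could be the target, and some neutrophils may commit before inhibition develops.

Meanwhile, its fluorescein is leaking away. Could dim cells go uncounted? Over ten minutes plus washes, freshly labelled cells should stay visible, and shared leakage wouldn't produce a dose-dependent plateau.

I also wonder whether the cell ever experiences 100 µM. If NF177 stops dissolving near 30 µM in 0.1% DMSO, higher doses add nothing. That is possible, but nothing given points to it.

My working explanation is real, partial inhibition: adhesion falls from threefold to about twofold basal because NF177 saturates its effect on one contribution while the rest persists. The plateau alone doesn't identify that contribution. I'd first measure dissolved compound in spun 30 and 100 µM solutions, then pretreat neutrophils and HUVECs separately, washing before combining them. Deeper inhibition after neutrophil pretreatment would implicate timing, although washout could erase a reversible effect. Adding anti-CD18 would show whether the remainder still depends on β2 integrins.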